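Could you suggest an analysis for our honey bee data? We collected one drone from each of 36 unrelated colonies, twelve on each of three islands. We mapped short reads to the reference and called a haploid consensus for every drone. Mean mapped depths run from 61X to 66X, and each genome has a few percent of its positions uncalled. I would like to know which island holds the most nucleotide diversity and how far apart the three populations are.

A hasty result could rank the islands wrongly if some drones had been sequenced much more thinly than others. Shallow consensus genomes tend to miss nonreference alleles and look too much alike, and in that case you would choose genomes by depth before comparing them. Yours all lie between 61X and 66X, so no island is at a disadvantage. Use all 36 in the ordinary calculation.

1. Apply the same quality masks to each drone, removing poorly mapped reads, weak calls, apparent heterozygotes and positions beside indels.
2. For every pair, divide the number of differences by the number of sites called in both, counting invariant sites. A gap in a third drone is no reason to drop a site.
3. Average within islands to get π and between islands to get Dxy, chromosome by chromosome.
4. Resample large genomic blocks to put intervals on the differences.

You can read a well-supported ranking as biological. As with any reference mapping, the absolute values may run somewhat low.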